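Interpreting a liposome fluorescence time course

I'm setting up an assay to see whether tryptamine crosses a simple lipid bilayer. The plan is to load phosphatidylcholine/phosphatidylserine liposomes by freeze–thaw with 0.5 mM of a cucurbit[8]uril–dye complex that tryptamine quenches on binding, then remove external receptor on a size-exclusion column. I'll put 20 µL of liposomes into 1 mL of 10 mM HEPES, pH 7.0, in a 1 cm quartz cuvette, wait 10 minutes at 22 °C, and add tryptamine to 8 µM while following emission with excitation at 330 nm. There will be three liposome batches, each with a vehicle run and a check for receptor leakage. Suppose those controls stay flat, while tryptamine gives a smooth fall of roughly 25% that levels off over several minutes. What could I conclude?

I first wonder whether tryptamine could dim the signal from outside by absorbing the excitation light. A 25% loss would need an absorbance of roughly 0.25 across the cuvette. Even at its 280 nm peak, 8 µM tryptamine gives only about 0.045, and it absorbs almost nothing at 330 nm. An inner filter effect would also appear on mixing, rather than over minutes, so I can dismiss it.

Could it be quenching external receptor instead? Any left after the column would respond almost immediately. Slow escape could mimic entry, but the leakage check is flat, and 8 µM tryptamine is far too little to be a likely membrane disruptor. The flat vehicle run also argues against bleaching or settling.

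I would conclude that tryptamine crosses these bilayers and reaches the encapsulated receptor over minutes, probably through its small neutral fraction at pH 7. The plateau most likely reflects equilibration and the resulting receptor occupancy, so 25% quenching does not mean that 25% of the tryptamine entered. The time course gives an apparent uptake rate, and converting that into a permeability coefficient would require the liposome size and allowance for binding inside.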